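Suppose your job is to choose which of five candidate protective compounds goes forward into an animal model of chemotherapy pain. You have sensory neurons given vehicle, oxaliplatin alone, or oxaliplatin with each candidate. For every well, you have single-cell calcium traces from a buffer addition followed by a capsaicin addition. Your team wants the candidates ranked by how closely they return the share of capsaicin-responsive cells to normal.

Your ranking can only be as good as your definition of a responder. Most of you would take the buffer mean plus three standard deviations. But oxaliplatin can make neurons react to pipetting itself. Do the arithmetic: if a tenth of the cells give a full response to buffer, that cutoff reaches about one full response. Your most sensitized wells now look quiet, and you may advance a useless compound. Sharing that cutoff across groups just spreads the undercounting.

So put a lid on it. Before ranking anything, pool the untreated buffer recordings and fix a value, C, above their noise and below clear capsaicin responses. Measure each rise as smoothed peak minus preceding baseline. In each well, count capsaicin rises above buffer mean + 3 SD or C, whichever is lower.

Then count buffer rises above C separately. That tells you whether a candidate leaves mechanical sensitivity behind, which can also pad its capsaicin count.

This approach comes from one culture system, so see whether your winner survives moving C, and confirm specificity with a receptor antagonist.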